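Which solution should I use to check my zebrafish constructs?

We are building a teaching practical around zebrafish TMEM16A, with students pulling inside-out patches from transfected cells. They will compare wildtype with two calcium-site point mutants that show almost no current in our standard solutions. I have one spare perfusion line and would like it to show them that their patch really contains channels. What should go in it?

Most people would load concentrated calcium or strontium, but site mutations can cripple both responses. Give that line to whichever activator your mutations disturb least, even a poor wildtype agonist. On the mouse channel, cadmium is some 1,000-fold weaker than calcium, yet it opens mutants that 10 mM of either usual ion cannot, with no cysteine engineered in. Zebrafish may differ, so first screen chemically different ions on your constructs, including 10 mM CdCl₂ without EGTA. Apply the winner last, checking washout and untransfected patches. Handle cadmium as toxic.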